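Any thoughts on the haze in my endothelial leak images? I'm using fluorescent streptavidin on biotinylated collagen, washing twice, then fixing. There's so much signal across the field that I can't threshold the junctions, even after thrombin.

Most likely the streptavidin is on for long enough to spread under the cells and label the collagen everywhere, which no washing will undo. Try a one-minute pulse at about 10 to 25 µg/mL, added after the thrombin treatment. Follow immediately with three or four quick, gentle washes in warm buffer containing calcium and magnesium, then fix. Adding about 100 µM free biotin to the first wash stops leftover tracer from binding.

The next possibility is a monolayer that already leaks. Untreated cells should be mostly dark, with occasional spots where three cells meet. If they stay bright after a short pulse, check VE-cadherin for gaps and allow another two days at confluence. If your label is a quantum dot, try a small dye conjugate, since streptavidin dots may cross through the cells and give diffuse signal even with intact junctions.

Otherwise, suspect nonspecific sticking or autofluorescence. You can separate these in the same run with one sample given streptavidin preblocked with excess biotin and another given no tracer. If only the preblocked control is hazy, spin the stock, lower the concentration and add 1% BSA. If both are hazy, use fresh formaldehyde for 10 minutes and switch to a far-red dye.

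If your collagen is a gel, tracer below the focal plane will also add haze, so take a confocal slice just beneath the cells or move to a thin coating on glass. Set the exposure on a thrombin sample, avoiding saturation, and keep it and the threshold constant across conditions.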